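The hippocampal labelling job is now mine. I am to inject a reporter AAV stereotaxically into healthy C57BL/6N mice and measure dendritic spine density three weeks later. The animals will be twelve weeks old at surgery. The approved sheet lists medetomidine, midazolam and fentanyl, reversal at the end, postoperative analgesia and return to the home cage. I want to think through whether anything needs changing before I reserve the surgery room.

The one thing that gives me pause is the combination of brain injections and this anaesthetic. In mouse pups under 48 hours old, standard doses with reversal are uniformly lethal, and newborns die 12-24 hours later despite waking well. With pups I would have to hold off until 48-72 hours.

My animals will be twelve weeks old. That hazard belongs to the first two days of life, and the mixture with reversal is a routine, appropriate choice for healthy adults. I have no reason to delay, alter the doses or run a special survival pilot.

What the job needs is ordinary good surgical care. I will weigh each mouse, dose from the approved adult sheet, protect its eyes, keep it warm and confirm anaesthetic depth before starting. Since naloxone also removes fentanyl's pain relief, the prescribed analgesic must be working before I reverse. Afterwards I will watch recovery and do the normal postoperative checks on weight, behaviour and the wound.

I will reserve the room and follow the sheet as it stands.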